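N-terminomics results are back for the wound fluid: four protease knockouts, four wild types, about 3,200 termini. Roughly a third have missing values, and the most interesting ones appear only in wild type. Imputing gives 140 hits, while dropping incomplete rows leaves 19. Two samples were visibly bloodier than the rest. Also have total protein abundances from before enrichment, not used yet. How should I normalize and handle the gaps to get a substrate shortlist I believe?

I'd skip imputation and build two lists, one quantitative and one for presence versus absence. Imputation can manufacture significance, while dropping incomplete rows discards your best substrates.

- Normalize log2 intensities by median centering on consistently detected termini, excluding hemoglobin and abundant plasma proteins.
- Test termini seen in at least three samples per group with limma, using 5 percent FDR and a twofold change.
- Separately, list termini seen in at least three wild types and no knockouts, ranked by intensity above the detection limit. Keep those with one knockout detection as a second tier.
- Subtract each parent protein's log2 change from its terminus's change. For wild-type-only termini, require the parent to remain comparably abundant in knockouts, and flag those without protein data.
- Score blood contamination from hemoglobin and carbonic anhydrase 1 in the unenriched data. Include that score as a covariate, then check that effects persist without the two bloody samples. If both are wild type, insist on detection in both clean wild types.

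Prioritize internal termini that fit the protease's specificity in extracellular proteins, setting aside signal peptide removal and ragged trimming. Inspect raw chromatograms, since missing often just means unselected for fragmentation. Then confirm the best 10 to 20 by targeted mass spectrometry, and add active protease to knockout fluid to see whether those termini return.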